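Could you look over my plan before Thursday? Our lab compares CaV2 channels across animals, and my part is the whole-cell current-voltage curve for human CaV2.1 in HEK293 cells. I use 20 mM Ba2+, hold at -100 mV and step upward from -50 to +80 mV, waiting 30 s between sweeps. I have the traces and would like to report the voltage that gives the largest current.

A rushed verdict would wrongly reject these recordings just because they involve a CaV2 channel in barium. Pulse-by-pulse Ba2+ decay affects Trichoplax CaV2, which needs 50 ms at -200 mV before each test. Your channel is human CaV2.1, which lacks that behavior and gains nothing from the prepulse.

Go ahead with the traces you have. After your normal seal and series resistance checks, subtract leak, measure each sweep's peak and plot it against voltage. Find the voltage of maximum inward current in each cell, then report the mean and spread.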